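Seeing a Campylobacter mutant clump and sink normally in saline, a hasty reader would pronounce its flagella intact. Yet partly impaired flagella can suffice for this easy test. The defect emerges in broth with a little detergent, which perhaps makes the cells less sticky.

A similar mistake awaits anyone checking chloroquine-treated dendritic cells with a generous supply of peptide. T cells can respond normally although fewer molecules are available to present it, probably because those remaining are enough. Both tests award full marks for partial function.

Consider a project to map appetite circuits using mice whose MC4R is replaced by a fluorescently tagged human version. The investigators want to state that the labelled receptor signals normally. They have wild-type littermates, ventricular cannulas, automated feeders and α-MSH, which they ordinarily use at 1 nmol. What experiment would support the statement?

This is another claim of intact function, and an undemanding test would grant it too readily. Reduced feeding is the counterpart of settling or T cell activation, and plentiful agonist makes it easy to achieve. The map could thus come from animals wrongly described as normal.

Tagged human MC4R can give a deficient response to about 40 pmol α-MSH and a normal one to about 200 pmol, although the tags' share in this is unresolved. Test the new line with vehicle and both doses, adjusting the lower to just above what littermates need. Compare the genotype difference between doses directly. If every dosed group responds maximally, reduce the dose again before making the statement.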